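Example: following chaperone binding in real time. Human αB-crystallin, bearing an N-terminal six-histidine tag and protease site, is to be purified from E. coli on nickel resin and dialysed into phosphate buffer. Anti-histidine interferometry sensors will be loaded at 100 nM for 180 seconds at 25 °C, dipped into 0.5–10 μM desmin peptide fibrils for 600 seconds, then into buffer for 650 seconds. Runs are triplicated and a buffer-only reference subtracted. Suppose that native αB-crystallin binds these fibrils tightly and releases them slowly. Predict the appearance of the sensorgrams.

Interferometry reports changes in the thickness of the protein layer at the sensor tip. Capturing the chaperone builds one layer, and bound fibrils add to it.

The tag remains on the protein, so it is reasonable to ask whether this chaperone will behave like the native one. The N-terminal region helps αB-crystallin assemble, and an extension could shift its oligomer size or affinity somewhat. To change the predicted appearance, however, it would have to largely abolish fibril binding. That is unlikely, because a short tag leaves the α-crystallin domain and the other client-binding sequences intact. Each oligomer also has a few dozen subunits, so many remain available while a few tags hold it to the sensor. Multiple contacts with a fibril favour slow release, and make any fitted affinity an apparent one.

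The trace should rise during the 180 seconds of loading and settle to a new baseline. On transfer to fibrils, it should rise again, faster and generally further as the concentration increases from 0.5 to 10 μM, with the highest concentrations bending toward a plateau within 600 seconds. Subtracting the buffer reference removes drift and any gradual loss of captured chaperone, and the triplicates should lie close together.

The sensorgrams will thus form a family of concentration-dependent association curves, each followed by a shallow decline, with most of the signal still present after 650 seconds in buffer.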